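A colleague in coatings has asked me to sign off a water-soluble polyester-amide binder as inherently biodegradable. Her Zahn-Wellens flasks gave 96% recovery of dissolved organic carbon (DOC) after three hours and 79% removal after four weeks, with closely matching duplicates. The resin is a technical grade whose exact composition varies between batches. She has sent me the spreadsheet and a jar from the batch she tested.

Most people would check the three-hour recovery, dismiss sorption and accept 79% as biodegradation. But that sample was taken before much breakdown could occur. Later fragments might attach to sludge or glass, and the DOC curve would look just as convincing. I will tell her that 79% is removal, and that biodegradation, which has not been separated from sorption, may be substantially lower.

To settle it, I must follow oxygen consumption and DOC together in one set of bottles. Since the formula is uncertain, I will first measure this batch's chemical oxygen demand (COD).

Fresh sludge gets overnight aeration and a wash. Taking 100 mg/L solids and 35 mg/L binder carbon keeps me within the required 100–500 mg/L and 2.5–4 mg solids per mg carbon. I need replicates of the binder, blank, reference and toxicity control, each sealed with a pressure sensor and a sodium hydroxide CO₂ trap. I will allow headspace oxygen for the entire dose plus roughly 1–1.3 mg per mg solids, checking that allowance against the blanks. The bottles then spend 28 days in the dark at a steady 22 °C, with DOC measured at both ends.

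Each pressure drop converts to grams of oxygen as 32ΔPV/(8.314T), using pascals, cubic metres of headspace and kelvin. I subtract the blank, divide by the dose's COD and multiply by 100.

Validity requires 60% reference degradation within 14 days, a final pH of 6.0–8.5, replicate relative standard deviation no greater than 20%, and blanks no higher than 150 mg O₂/L. If the blanks exceed that, I will lower the loading.

Growth explains a shortfall against DOC of roughly 10–20 points. A far bigger one, with oxygen under 60%, would send me to monomer tests and residue analysis. The oxygen figure decides my answer either way, although this adaptation has not been ring-tested and even a pass cannot clear every constituent.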